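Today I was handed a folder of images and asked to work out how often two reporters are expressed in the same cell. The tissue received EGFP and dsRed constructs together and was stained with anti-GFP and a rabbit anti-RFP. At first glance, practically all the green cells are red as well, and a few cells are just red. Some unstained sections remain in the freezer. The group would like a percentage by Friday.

Before counting, I need to know what a cell containing only EGFP looks like under this stain. Certain rabbit anti-RFP antibodies pick up EGFP, which would produce exactly this picture, including the red-only cells. I will put EGFP-only tissue through the full protocol at the same imaging settings. If even its brightest cells stay red-negative, I can count. If they turn red, and omitting anti-RFP removes the signal, I need another antibody. Meanwhile, I can image native dsRed in the frozen spares without anti-RFP, remembering that faint cells may escape detection.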